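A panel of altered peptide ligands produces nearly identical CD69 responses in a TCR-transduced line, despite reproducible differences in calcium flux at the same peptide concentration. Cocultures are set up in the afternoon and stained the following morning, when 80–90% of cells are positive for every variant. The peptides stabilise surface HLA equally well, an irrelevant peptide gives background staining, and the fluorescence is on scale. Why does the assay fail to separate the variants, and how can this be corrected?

The CD69 readout has most likely reached its plateau overnight. Calcium flux reflects signal strength over minutes, whereas CD69 accumulates over hours, so with abundant peptide and a long incubation even weak agonists can catch up and push nearly every cell over the positive threshold. The controls make unequal loading, nonspecific activation and detector saturation unlikely.

The correction is to read earlier and titrate. Stop all cocultures at about four hours, keeping an overnight plate for comparison. The best time may differ for this line, so pilot 2, 4, 6 and 20 hours and choose a point when the response to the strongest peptide is above background but still rising.

Then titrate each peptide and compare EC50s. Start with tenfold steps from 10 µM to 1 pM, then use threefold steps around the midpoint, with the index peptide on every plate. Pulse the presenting cells for one to two hours and wash them, keeping cell numbers constant. Check that the index peptide gives a full curve with both plateaus. For a single-dose screen, use a concentration near its EC50 at the early endpoint.

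It is also worth checking CD69 median fluorescence in the existing files, since intensity can differ after the percentage positive has plateaued.

If the curves still overlap, sample earlier, reduce the number of presenting cells or use a more demanding readout, such as IL-2 secretion or TCR downregulation. Persistent overlap in CD69 alongside different calcium responses would suggest that the variants differ in early signalling kinetics but deliver a similar cumulative signal, which a phospho-ERK time course over the first hour could test.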